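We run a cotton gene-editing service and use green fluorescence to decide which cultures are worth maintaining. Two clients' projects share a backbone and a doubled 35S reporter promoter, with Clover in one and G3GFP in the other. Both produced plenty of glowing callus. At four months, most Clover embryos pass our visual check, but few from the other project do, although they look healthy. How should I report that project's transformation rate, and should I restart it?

Hold off on both, and save the embryos. Your check may be measuring a difference between reporters. G3GFP and Clover look similar in cotton callus, but G3GFP weakens during embryogenesis while Clover, like sfGFP, remains vivid. Your bright embryos also show that the promoter can work at this age.

Genotype embryos from each independent line by PCR, including a check for residual Agrobacterium, and base the reported rate on confirmed lines. Add a western blot before describing any as silenced. Assess editing separately by sequencing the target.

To test the explanation, photograph several lines per project as callus, same-stage embryos and eventually young organs, at a constant exposure. Remove the empty-vector background and track G3GFP brightness divided by Clover brightness. A consistent fall after differentiation suggests the variant, whereas dimming of both suggests the promoter or tissue. This local check matters because the pattern is known only qualitatively, in one cultivar.

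Use Clover or sfGFP for future orders, and confirm in offspring that the signal tracks the transgene.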